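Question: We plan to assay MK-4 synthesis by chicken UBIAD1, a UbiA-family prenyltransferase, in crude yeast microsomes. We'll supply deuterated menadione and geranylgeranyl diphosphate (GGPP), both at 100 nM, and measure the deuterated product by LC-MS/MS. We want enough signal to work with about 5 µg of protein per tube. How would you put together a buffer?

Best answer: Stray natural MK-4 needn't worry you, because your labelled product has a different mass. Be more careful about having only family membership to guide your recipe. An additive can be standard for a group of enzymes and still hinder one pairing of enzyme and substrate, and you'll never notice if every tube contains it.

For UbiA enzymes, that additive is magnesium. Microsomal human UBIAD1 can make the most MK-4 from GGPP with none added, and progressively less toward 30 mM, even though the same additions stimulate its geranyl and farnesyl diphosphate reactions. If yours does likewise, a standard buffer would cost you signal and make the enzyme look feeble. Reports on the human protein conflict, and you've changed both species and host, so test it.

Begin with 100 mM Tris-HCl at pH 8.5 and 1 mM DTT. Compare 0, 0.1, 1, 10 and 30 mM added MgCl₂, and supplement only if it beats zero. Check pH as well, going down to at least 7.0, which purified human enzyme can prefer. Any donor that you introduce later needs its own magnesium series.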